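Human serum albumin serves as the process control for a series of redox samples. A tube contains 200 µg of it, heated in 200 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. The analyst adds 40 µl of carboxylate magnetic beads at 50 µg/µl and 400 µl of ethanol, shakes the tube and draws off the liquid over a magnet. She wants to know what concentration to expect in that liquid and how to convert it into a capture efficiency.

Every molecule ends up either on the beads or in the liquid. For input mass M, supernatant concentration C and supernatant volume V, the bound mass is therefore M − CV. The unbound fraction is f = CV/M, and capture is 1 − f.

Next consider what sets f. Folded albumin withstands considerable ethanol, and like charges repel, which together suggest an f above one half. However, heating in SDS has unfolded this albumin. At about 63% ethanol, detergent binding probably weakens and the exposed chains aggregate on the beads, while concentrated MES dampens repulsion. That mechanism is unproven, but this procedure, SP3, typically gives f below 0.1 at pH 6.0, so no base need be added.

Rearranging gives C = fM/V. With M = 200 µg and V near 640 µl, C should fall below about 0.03 µg/µl, whereas complete failure would give about 0.31 µg/µl.

It follows that modest detergent background could masquerade as substantial loss. The analyst should prepare blanks and low-range standards in the same buffer and ethanol mixture, measure C, and calculate her own f.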